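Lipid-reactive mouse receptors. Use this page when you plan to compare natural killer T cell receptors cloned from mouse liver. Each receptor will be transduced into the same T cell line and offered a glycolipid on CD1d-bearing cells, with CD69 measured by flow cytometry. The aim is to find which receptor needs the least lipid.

1. Titrate the lipid on duplicate plates. In transduced lines, MR1-reactive receptors about tenfold apart in early sensitivity can match overnight at one dose. Assume that such a match settles nothing for CD1d either.
2. Read CD69 at 4 and 20 hours, because the best time here is untested.
3. Include time-matched anti-CD3 wells, since similar responses exclude a general signalling defect.
4. If neither time separates the curves, sample earlier to catch a brief difference.
5. Where the curves separate, probably at 4 hours, choose the receptor needing the lowest subsaturating dose for equal CD69.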